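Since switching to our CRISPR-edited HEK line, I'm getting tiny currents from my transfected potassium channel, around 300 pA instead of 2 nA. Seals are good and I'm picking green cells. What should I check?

My best bet is lower channel expression in the edited line, since clones vary and green cells don't guarantee much channel, especially with GFP on a separate plasmid. Transfect parental and edited cells side by side with the same DNA, record at 48 hours with the same solutions, and compare pA/pF.

If both give small currents, try fresh plasmid and internal solution, and check series resistance and rundown.

If only the edited cells do, test a second independent clone. Normal currents there suggest a clonal quirk, so switch clones or increase the channel-to-GFP ratio. Small currents in both clones suggest that the edit affects the channel, which you can test by restoring the gene. Surface biotinylation and an activation curve will then help separate poor trafficking from shifted gating.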